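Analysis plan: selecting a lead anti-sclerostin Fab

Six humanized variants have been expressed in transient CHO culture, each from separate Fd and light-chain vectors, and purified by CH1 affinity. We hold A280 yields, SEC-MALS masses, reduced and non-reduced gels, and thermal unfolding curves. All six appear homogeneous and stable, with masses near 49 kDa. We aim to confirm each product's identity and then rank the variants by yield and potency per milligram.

Chain pairing will be measured before any ranking. Certain humanized Fd chains escape BiP retention and leave the cell as stable homodimers despite light-chain co-expression. Our existing assays cannot distinguish these from Fab, so an affected variant could appear both more productive and less potent than it is.

The primary identity test will be intact LC-MS without reduction. Each spectrum will be searched for Fd–light, Fd–Fd and light–light, using summed chain masses adjusted for modifications, less 2 Da per disulfide. Every variant will be tested because susceptibility depends on sequence and cannot be reliably predicted.

Where only Fab and Fd dimer are found, we will resolve the reduced chains, determine their calibrated molar ratio R (Fd:light), and report (R−1)/(R+1) as the dimer fraction. Fd-only transfections, purified identically, will reveal susceptibility and supply standards, but will not measure batch contamination.

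Affected variants will be remade with a fivefold excess of light-chain plasmid. Because success is not assured, they will enter the ranking only after intact mass and binding have been rechecked.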